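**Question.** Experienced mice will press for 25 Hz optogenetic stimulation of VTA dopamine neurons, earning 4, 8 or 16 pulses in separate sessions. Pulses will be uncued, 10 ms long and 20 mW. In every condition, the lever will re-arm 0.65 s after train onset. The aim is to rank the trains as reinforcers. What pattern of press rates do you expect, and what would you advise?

**Model answer.** One might fear that short trains can be earned more often, but the common re-arming time equalises availability. More important is how little the task demands. Where a small input suffices for nearly maximal performance, larger inputs all look alike. Thus chemical modification of a channel pore can slow only slightly when most of the active reagent is removed, probably because a slow movement of the protein limits the rate.

Here the longest train lasts 0.61 s, so the mice wait almost no time after 16 pulses and about half a second after 4, and their own speed may still be the limit. The effect of such brief gaps is uncertain, but rates could be similarly high, understating any advantage of longer trains.

Immediate re-arming can conceal an ordering that appears with a 1 s lockout timed from train offset: high for 16 pulses, intermediate for 8 and near floor for 4. This may not hold in every lab. Waits from 3 s upward suppress pressing in one mouse setup, yet rats can sustain 20 s intervals. I would therefore pilot 0, 1, 3 and 10 s, then return to 0 s. I would also try ratios of 5–10, which can separate frequencies in rats, checking that they separate durations without abolishing pressing.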